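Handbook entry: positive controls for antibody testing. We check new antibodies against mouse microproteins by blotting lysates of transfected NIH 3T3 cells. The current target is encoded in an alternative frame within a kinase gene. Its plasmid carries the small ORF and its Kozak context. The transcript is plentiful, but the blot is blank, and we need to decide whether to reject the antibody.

1. Withhold judgment, because the lysate may lack antigen. Ribosomes can scan past an internal ORF stripped of its native upstream sequence.
2. Restore everything from the transcript's 5′ end, with upstream AUGs both intact and mutated. That sequence can help more than its AUGs hinder.
3. Tag all three constructs identically and compare tag signal and mRNA, so expression is judged independently of the antibody.
4. Use plasmid-transfected cells, because the benefit can shrink with mRNA delivery and reverse in extracts. Evidence for this effect is narrow, so check each target.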